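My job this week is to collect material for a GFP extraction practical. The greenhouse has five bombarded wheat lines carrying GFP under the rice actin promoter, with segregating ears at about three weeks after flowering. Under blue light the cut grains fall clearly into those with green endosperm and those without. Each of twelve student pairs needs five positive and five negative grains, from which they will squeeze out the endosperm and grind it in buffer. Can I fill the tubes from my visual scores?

Endosperm scores can mislead when they are used to predict expression in seedlings, because a bombarded event may express in one tissue and stay dark in the other. Am I making that prediction? I am not, since the students will extract the very tissue I am looking at. Whether its embryo would have glowed has no bearing on their samples. I will sort by endosperm fluorescence as usual, with an untransformed grain as my background reference, and collect 60 positives and 60 negatives, plus a few spares, labelled by line.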